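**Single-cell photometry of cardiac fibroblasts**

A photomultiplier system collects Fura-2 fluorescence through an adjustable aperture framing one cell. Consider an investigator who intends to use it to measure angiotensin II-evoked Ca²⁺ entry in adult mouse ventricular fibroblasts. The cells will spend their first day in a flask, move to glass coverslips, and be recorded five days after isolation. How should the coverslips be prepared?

The natural choice is to seed thinly, so that no neighbor intrudes on the aperture. However, fibroblasts grown this way are myofibroblast-like by day 5. Angiotensin II releases less stored Ca²⁺ than in dense cultures and evokes no measurable entry. Even a cell recorded individually must be grown at a local density above about 300 cells/mm².

To achieve this, trypsinize and wash the pre-plated cells, and resuspend them at 1,000 cells/µL. Deposit 10 µL on a dry coverslip, allow 1–2 hours for attachment in a humidified incubator, and add 1–2 mL of medium. For N attached cells in a drop of diameter d, starting density is N/(πd²/4). A 6 mm drop yields at most about 350 cells/mm², so avoid wider ones.

Record release with 100 nM angiotensin II in Ca²⁺-free solution containing 300 µM EGTA, followed by entry on restoring 2 mM Ca²⁺. Match groups by nuclear counts. Select a cell well inside the patch, and exclude its neighbors by narrowing the aperture.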